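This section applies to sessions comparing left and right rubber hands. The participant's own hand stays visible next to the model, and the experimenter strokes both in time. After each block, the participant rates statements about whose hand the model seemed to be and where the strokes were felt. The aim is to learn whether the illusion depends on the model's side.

Test the effect of side on ownership items alone.

1. Score ownership and touch on both hands separately, because a wrong-sided model can lower ownership while touch stays strong. Pooling can roughly halve your power.
2. Include a side-neutral ownership statement, so that wording cannot explain the drop.
3. Compare matching and wrong-sided ownership with a paired t-test, since each participant provides both.
4. Report touch as secondary, because it does not demonstrate ownership. Evidence that it stays unchanged is slim, so check with an equivalence test.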